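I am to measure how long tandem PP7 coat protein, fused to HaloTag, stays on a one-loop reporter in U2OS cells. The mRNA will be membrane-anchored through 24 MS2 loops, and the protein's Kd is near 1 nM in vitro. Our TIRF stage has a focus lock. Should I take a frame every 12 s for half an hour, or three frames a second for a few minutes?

Focus drift is the obvious worry with long movies, but the lock covers that. What bothers me is the unwatched time between frames, justified only by a test-tube number. Anything that appears and clears between observations goes unrecorded.

Bacteria making the brown pigment pyomelanin set this trap. The precursor peaks at first colour and then nearly vanishes, probably by oxidation, so someone who analyses a dark culture can miss it altogether.

My short-lived thing would be a binding visit. Slow frames would skip most visits, and if I joined the remaining detections across gaps, I would count several molecules as one long resident. The inflated answer would even agree with the affinity.

The actual speed has to be known from measurement. In these cells the protein stays on one loop for about 3.6 s on average, for reasons unknown, and the loop is repeatedly refilled. So I will take three frames a second, with 100 ms exposures and about 1 nM Halo ligand, and fit the on-times with minimal gap bridging. I can read a vanished spot as dissociation provided that the RNA stays visible, dwell barely changes with laser power, and a tenfold weaker loop shortens it.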